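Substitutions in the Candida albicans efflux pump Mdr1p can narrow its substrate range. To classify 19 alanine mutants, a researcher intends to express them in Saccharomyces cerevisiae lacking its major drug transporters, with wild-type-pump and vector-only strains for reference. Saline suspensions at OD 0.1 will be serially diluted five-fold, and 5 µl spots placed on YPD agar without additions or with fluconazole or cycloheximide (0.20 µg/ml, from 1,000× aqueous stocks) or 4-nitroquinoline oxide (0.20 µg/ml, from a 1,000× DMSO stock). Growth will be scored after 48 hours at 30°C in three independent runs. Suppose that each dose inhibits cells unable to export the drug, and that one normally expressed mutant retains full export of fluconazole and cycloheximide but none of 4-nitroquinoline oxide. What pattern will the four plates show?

Because the host lacks its major drug transporters, growth at these doses depends on whether the introduced Mdr1p exports the drug. A strain that does will grow well down the dilution series, while one that cannot will show at most faint growth in the densest spots.

Only 4-nitroquinoline oxide is supplied in DMSO, so could the solvent produce an apparent defect specific to that drug? A 1,000× stock leaves 0.1% DMSO, well below the levels of a few percent that appreciably slow yeast growth, and the wild-type-pump strain encounters the same amount on the same plate. The other two stocks add only water. The solvents will therefore not alter the pattern.

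The mutant is normally expressed and fully exports two of the drugs, so it will match the wild-type pump on those and the vector control on the third.

On plain YPD, all three strains will grow equally well across the dilutions. On both the fluconazole and cycloheximide plates, the mutant and wild-type-pump strains will grow to similar dilutions, while the vector-only strain shows little or no growth. On 4-nitroquinoline oxide, only the wild-type-pump strain will grow well, and the mutant will be inhibited as strongly as the vector-only strain.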